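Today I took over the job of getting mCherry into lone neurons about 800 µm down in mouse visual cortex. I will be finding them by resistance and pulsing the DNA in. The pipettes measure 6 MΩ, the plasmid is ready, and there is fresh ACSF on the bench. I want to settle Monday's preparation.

ACSF is tempting, but I could make beautiful contacts all day with it and get no red cells. My plasmid belongs in internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. I will hold position when resistance gains 8–10%, and evoke spikes from silent cells before delivering DNA. Since this preference has only one laboratory behind it, I will inspect my first two brains for fluorescence before doing the rest.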